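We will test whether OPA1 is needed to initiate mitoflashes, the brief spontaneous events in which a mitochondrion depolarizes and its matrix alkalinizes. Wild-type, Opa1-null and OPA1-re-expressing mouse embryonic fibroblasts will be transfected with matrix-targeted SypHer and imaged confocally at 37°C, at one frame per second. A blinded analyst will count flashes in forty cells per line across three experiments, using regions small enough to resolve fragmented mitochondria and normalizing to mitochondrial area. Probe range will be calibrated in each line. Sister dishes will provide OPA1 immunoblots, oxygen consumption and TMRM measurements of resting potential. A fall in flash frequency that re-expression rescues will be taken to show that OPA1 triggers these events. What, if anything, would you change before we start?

A mitoflash is defined here by both depolarization and alkalinization, but the counts will come from SypHer, which reports only pH. A fall in the null cells that reverses with re-expression would ordinarily be persuasive, and the rescue does deal with clonal differences between lines.

Several possible artefacts are already covered. Small regions and normalization to area address the difficulty of counting in fragmented mitochondria. Calibration should reveal whether a shifted resting pH compresses the probe's response. One frame per second should catch events lasting several seconds, and blinding limits biased scoring.

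If the expected result appeared and OPA1 still was not the trigger, the most plausible reason would be that events continued without a visible pH signal. The alkalinization is best understood as a response to depolarization: when the potential drops, the respiratory chain pumps protons out faster and matrix pH rises. That requires spare pumping capacity. Losing OPA1 disrupts cristae and can deplete mitochondrial DNA and impair respiration, so a null mitochondrion could depolarize just as often and barely alkalinize, although results differ between labs on whether the two signals separate in this way. Re-expression would restore respiration and visible flashes together, mimicking the rescue of a trigger.

This is a serious possibility, since a respiratory defect is expected in these cells. Calibration shows that the probe can report a pH change, but not that the organelle can produce one. The sister dishes cannot settle it either. Low oxygen consumption would leave both explanations open, and a normal resting potential can be sustained by ATP synthase running backwards. The depolarizations themselves have to be counted.

I would image low, non-quenching TMRM together with SypHer in the same cells in all three lines, and make transient depolarizations, scored independently of the pH channel, the primary measure of initiation. As a precaution, I would keep illumination low and identical, because excited TMRM can provoke such events. Depolarizations that persist without pH flashes would mean OPA1 is needed only for the alkalinization, whereas a rescued loss of both in polarized mitochondria would support a requirement in initiation. I am confident this change is needed, although I cannot predict which result it will give.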